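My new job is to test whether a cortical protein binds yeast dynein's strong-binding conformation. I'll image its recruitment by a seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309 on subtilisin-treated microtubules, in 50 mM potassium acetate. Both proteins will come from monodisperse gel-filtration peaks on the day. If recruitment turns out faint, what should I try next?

The usual suspect would be protein that has aggregated in storage, but same-day gel filtration makes that unlikely.

More interesting is that the domain has been cut away from the machinery that normally shifts its helices. With a scaffold holding those helices instead, the splice points dictate which shape is favoured. Adding more protein just supplies more of that shape.

For this stalk, a start at 3015 gives weak, 89:82 behaviour. The fusion can recruit less partner even at matched microtubule occupancy, so I could mistake a good interaction for a marginal one.

My next move would be to change the construct. Since I don't know whether the partner touches the stalk, I'd keep it, using 3019–3309, the 85:82 register. Removing four residues isn't enough for full strong binding, so I'd also introduce K3077C and A3250C, form their disulfide, and leave out reducing agents. I'd measure microtubule affinity first, then compare recruitment by the two fusions at equal amounts bound.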